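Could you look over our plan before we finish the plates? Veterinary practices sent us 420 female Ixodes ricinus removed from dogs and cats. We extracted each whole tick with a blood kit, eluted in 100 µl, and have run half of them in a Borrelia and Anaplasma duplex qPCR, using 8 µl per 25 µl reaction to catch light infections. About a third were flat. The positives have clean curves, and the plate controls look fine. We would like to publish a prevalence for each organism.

Every one of your ticks came off an animal, including the flat ones, and extract makes up nearly a third of your reaction. Such extracts can inhibit qPCR despite a blood kit. Affected reactions tend to fail completely while the rest give normal Cq values, so your clean positives cannot vouch for your negatives. One target can also fail while its partner amplifies. Your prevalences could therefore be too low.

Here is what I would do.

1. Switch to 2 µl of undiluted extract per 25 µl reaction, in duplicate, for all remaining ticks.
2. Before running them, choose 40–50 negative extracts covering dogs, cats and every feeding stage. Unfed colony ticks cannot stand in, because they may amplify well at volumes that yours will not tolerate.
3. Add both targets to the master mix at 10,000 copies each per reaction. Test every chosen extract at 2, 5 and 10 µl, alongside a spike-only control.
4. Count the missing curves for each target at each volume. Check Cq too, but remember that an average Cq leaves out the failures. Accept only a volume with no failures, going below 2 µl if necessary. Zero among n extracts gives an upper 95% limit of about 3/n, or 6% for 50.
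5. Retest every 8 µl negative at the accepted volume, including ticks positive for only the other organism. Then calculate prevalence.

You will lose some sensitivity. Detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V and total tested volume v. With 100 copies in your eluate, duplicate 2 µl wells give 98%. Add replicates if lighter infections matter.

Labs have had mixed results and the cause is unknown, so let this check decide for your chemistry. Do not use its failure rate as a correction factor, since choosing negatives enriches for inhibited extracts.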